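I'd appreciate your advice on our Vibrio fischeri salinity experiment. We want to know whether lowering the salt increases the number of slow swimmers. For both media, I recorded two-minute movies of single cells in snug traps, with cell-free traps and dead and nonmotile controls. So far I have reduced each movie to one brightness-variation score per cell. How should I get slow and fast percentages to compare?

Go back to the time courses before comparing anything. In a snug trap, a good swimmer can drift in and out of extended slow periods. One score per movie can label it slow, so longer pauses in low salt could masquerade as more slow cells.

Start by sliding a 5-second window through each trace, dividing its standard deviation by that of a cell-free trap. Plot these curves and look for cells moving between levels.

Combine the windowed values, giving every cell equal weight. If two peaks appear, fit two Gaussians and use the intersection of the weighted curves as your dividing line. If not, compare the distributions directly.

Now measure how much of its time each cell spends beneath the line. As untested starting values, use over 90% for persistently slow and under 10% for persistently fast, with switchers in between. Compare those fractions across media, then compare average time spent slow separately. Note which slow cells resemble your controls.

Finally, trim the movies. If the persistently slow percentage keeps shrinking as you restore footage, it is only a ceiling, and you need longer recordings.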